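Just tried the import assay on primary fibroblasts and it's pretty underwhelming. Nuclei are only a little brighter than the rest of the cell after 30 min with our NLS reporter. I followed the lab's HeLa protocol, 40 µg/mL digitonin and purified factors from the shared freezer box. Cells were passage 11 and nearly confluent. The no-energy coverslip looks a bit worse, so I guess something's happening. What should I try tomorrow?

My best bet is that the HeLa digitonin conditions don't suit your fibroblasts, so I'd titrate that tomorrow, with HeLa alongside using the same import mix.

Try 10, 20, 40 and 80 µg/mL for 5 minutes on ice. At each dose, check one coverslip with trypan blue and another, unfixed, with fluorescent 70 kDa dextran. Take the lowest dose that opens about 90% of cells while nuclei still exclude dextran, then run import with and without energy. These are the causes I'd consider, in order.

1. Permeabilization is off. Dextran inside nuclei means the envelope is damaged and cargo can leak back out, so use less digitonin. Dextran excluded from whole cells means you need more. If your reporter already reaches the cytoplasm in most cells, too much is likelier than too little.

2. The shared factors or energy mix are tired. Weak import in HeLa too would point here. Use untouched aliquots and fresh energy mix, with about 1 mM ATP, 0.5 mM GTP, 5 mM creatine phosphate and 20 U/mL creatine kinase. Reasonable starting levels are 1 µM importin alpha, 0.5 to 1 µM importin beta, 3 µM Ran and 0.5 µM NTF2.

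3. Cytoplasmic sticking is hiding real import. Suspect this if the cytoplasm is bright with reporter alone. Spin the reporter hard, halve its concentration and try 0.01% Triton X-100 in the import mix, which can reduce sticking without opening nuclei. Fibroblasts may tolerate it differently from HeLa, so check that nuclei exclude a reporter-sized dextran after the full incubation. If they leak, use 1% BSA (10 mg/mL) instead. Compare nuclear intensity with the no-energy control at identical exposure, since flat fibroblast nuclei can look unimpressive by eye.

4. The cells are slowing down. Quiescent or senescent fibroblasts can import less well, which becomes the likely explanation if HeLa works and the dextran test is fine. Split some today to use at 50 to 70% confluence, and thaw an earlier passage if many are large and flattened.

If both cell types stay weak, replace the purified factors with 50% reticulocyte lysate dialyzed into transport buffer, plus energy. A rescue tells you it's time for new protein preps.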